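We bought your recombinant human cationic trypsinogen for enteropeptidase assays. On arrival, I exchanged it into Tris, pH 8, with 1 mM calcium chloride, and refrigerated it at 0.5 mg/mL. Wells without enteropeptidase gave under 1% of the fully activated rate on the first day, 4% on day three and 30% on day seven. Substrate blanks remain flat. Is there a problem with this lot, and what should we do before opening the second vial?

The lot is very probably fine, given its low activity on day one. That accelerating rise is typical of autoactivation: trace trypsin activates more trypsinogen, and the human cationic form does this readily at pH 8 with calcium, even in the fridge. Retire the first vial from enteropeptidase assays, since activation cannot be reversed.

Before opening the second, prepare cold 1 to 2 mM HCl, about pH 3, without calcium. Dissolve or rapidly desalt the protein into this, which keeps trypsin inactive. Snap-freeze single-use aliquots in low-binding tubes and store them at -80 °C. Thaw on ice and dilute into assay buffer immediately before starting, checking that the acid does not shift the final pH.

Autoactivation can also occur during the assay, so keep runs short, use the lowest practical trypsinogen concentration and always include wells without enteropeptidase. If these still climb, run the activation step near pH 5.5 to 6, where enteropeptidase works but autoactivation is slower, then measure trypsin at pH 8.

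Test one aliquot immediately and another after a week frozen. Both should stay around or below 1% of the fully activated rate. If the fresh vial is already high, or activity rises under these conditions, send us the lot number and traces so we can investigate.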